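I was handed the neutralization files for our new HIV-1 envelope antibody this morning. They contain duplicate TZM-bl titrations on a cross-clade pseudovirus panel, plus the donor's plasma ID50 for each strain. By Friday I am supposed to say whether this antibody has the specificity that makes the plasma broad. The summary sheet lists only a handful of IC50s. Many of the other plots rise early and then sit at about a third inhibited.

My instinct is to count IC50s, but that would label those partly neutralized strains resistant, however much antibody we added. I need absolute IC20 throughout.

I'll fit plateau T freely, with midpoint m and slope h, then calculate IC20 = m × [20/(T − 20)]^(1/h). I'll count strains with T above 20 that reach 20% reproducibly and dose-dependently within our tested range.

That threshold is provisional, so I need an irrelevant antibody to stay negative and weak neutralizers to stay narrow. Then I'll compare with plasma ID50, tying resistant strains last. Overlapping calls and a strongly negative Spearman correlation would support a shared specificity.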